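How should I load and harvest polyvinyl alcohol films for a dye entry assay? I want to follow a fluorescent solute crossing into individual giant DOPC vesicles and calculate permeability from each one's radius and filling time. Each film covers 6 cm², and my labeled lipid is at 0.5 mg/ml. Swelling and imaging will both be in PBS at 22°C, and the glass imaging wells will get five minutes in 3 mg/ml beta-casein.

Best answer: Most people would worry about vesicles bursting on the glass in salty buffer, but your casein coating prevents that. Think instead about the requirement that each object be surrounded by solution, when all of them begin on one support. If they develop shoulder to shoulder, dislodging them need not separate them, so their spacing has to be arranged before they grow.

PBS puts you in that position. DOPC forms distinct, closed spheres in dilute Tris, but near 150 mM NaCl it forms hemispheres jammed together on the film. Changes in membrane stiffness and bilayer spacing may be responsible, though that is unproven. The customary tap then releases tight clumps. A vesicle inside one has less membrane facing the bath than its radius implies, so it could fill slowly and lead you to underestimate permeability.

Keep the lipid sparse and wash the vesicles off softly with a pipette. The volume to spread in µl is 1.3 times the area in cm², divided by the concentration in mg/ml, which for you is about 16 µl. Spread it uniformly, give it at least two hours under vacuum, and swell for about an hour. Then move 200 µl of buffer gently up and down just above the film and transfer with a cut tip. Do not tap, and do not sonicate, which gives smaller vesicles containing tubules. The load may need tuning, so inspect the wells before adding solute. Clumps call for less lipid and fewer knocks, while small or tubulated vesicles call for gentler handling.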